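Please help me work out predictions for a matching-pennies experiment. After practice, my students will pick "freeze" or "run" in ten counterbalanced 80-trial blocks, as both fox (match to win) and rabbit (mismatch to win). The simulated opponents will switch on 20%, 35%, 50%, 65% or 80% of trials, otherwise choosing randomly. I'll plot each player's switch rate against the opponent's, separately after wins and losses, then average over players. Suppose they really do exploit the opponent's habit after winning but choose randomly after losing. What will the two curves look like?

Let's start with what a win tells us. A winning fox has just matched, so to match again it should switch exactly when the opponent switches. A winning rabbit has just mismatched, and preserving that mismatch also requires switching when the opponent does. Both roles therefore call for staying against a repeater and switching against an alternator, so we can pool them. After a loss, exploitation would require the reverse, but our players choose randomly then.

We should ask whether counting switches hides a preference for "freeze" or "run". Someone independently choosing one option with probability p switches at a rate of 2p(1 − p). A 60:40 preference gives 48%, and even 70:30 gives 42%. A steady preference therefore lowers the line slightly, and a substantial slope would require strong preferences that change with the opponent's switch rate. These opponents favour neither option overall, so we have little reason to expect that. Plotting choice proportions by role and condition would reveal it.

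So we should draw a rising curve after wins, passing through about 50% against the 50% opponent. If players match probabilities, it will lie near the diagonal, from 20% to 80%. If they consistently choose the best response, it will be more step-like, while lapses and learning early in each block will flatten it. After losses, we draw an approximately horizontal line at 50%. The curves cross near the middle, with the win curve below the loss curve against repeaters and above it against alternators.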